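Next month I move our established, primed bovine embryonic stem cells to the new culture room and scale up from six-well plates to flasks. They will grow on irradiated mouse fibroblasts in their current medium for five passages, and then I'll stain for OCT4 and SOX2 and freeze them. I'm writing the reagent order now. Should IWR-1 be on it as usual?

Keeping IWR-1 in every feed matters most. The need for it can lapse for four to five passages when these cells move to vitronectin with FGF2 and Activin A, although labs differ on that and I would check my line after such a move. My flasks, however, will contain mouse feeders and the same medium. Under those conditions, withdrawal costs the cells OCT4 and SOX2 within four to five passages. I'll order IWR-1, use it at 2.5 µM and do my normal staining before freezing.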